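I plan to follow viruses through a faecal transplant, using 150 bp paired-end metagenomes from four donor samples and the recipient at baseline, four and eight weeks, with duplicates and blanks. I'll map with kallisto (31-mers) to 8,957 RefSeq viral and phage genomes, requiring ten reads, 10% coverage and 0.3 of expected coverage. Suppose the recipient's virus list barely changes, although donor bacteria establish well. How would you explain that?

The comparison assumes that viruses missed by the pipeline are missed equally at every time point, leaving the change intact. That would hold if the detected viruses were a representative sample. However, this RefSeq set is dominated by eukaryotic viruses and phages of readily cultured bacteria, whereas most gut phages infect anaerobes, vary between people and have no close match in it. An incoming phage without a reference scores zero both before and after transplantation, so the error erases the change instead of cancelling.

To explain a static list, the missing fraction would have to include most donor phages, which is likely here. Exact 31-mers and a 10% coverage requirement will reject distant relatives, while different strains of a represented phage can collapse into one unchanged entry. The engraftment itself also argues against stability, since gut bacteria commonly carry prophages that arrive with them. Duplicates and blanks reveal none of this.

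Limited depth could also hide rare viruses, but prophages in well-established donor bacteria should have roughly their hosts' coverage, so the thresholds are a lesser concern.

The likeliest explanation is that donor phages did transfer and the database could not see them. The result supports only little change among the detectable reference viruses. The next step is to assemble donor and recipient reads, identify viral contigs with a tool such as geNomad, add a gut phage catalogue and remap. Sequences present in the donor, absent at baseline and present at four and eight weeks would indicate transfer, with nucleotide variants resolving the origin of shared phages.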